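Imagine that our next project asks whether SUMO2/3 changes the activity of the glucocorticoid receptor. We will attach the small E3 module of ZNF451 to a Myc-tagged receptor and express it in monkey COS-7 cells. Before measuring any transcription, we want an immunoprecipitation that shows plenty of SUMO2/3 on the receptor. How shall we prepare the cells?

Split the cultures between MG132 and vehicle before you write a proteasome inhibitor into the protocol. People add it to protect conjugates, but when this module is fused to p53, MG132 reduces the SUMO2/3 signal recovered from cleared HEK293 lysates. Our receptor may behave differently, and laboratories don't all see the same effect.

Prepare each group two ways, by ordinary lysis and in hot SDS, which recovers conjugates that might otherwise be spun out. Pull down the receptor and divide its SUMO2/3 signal by its Myc signal.

Now, why would a protective drug cost you signal? The cause hasn't been settled. MG132 does shrink the pool of free SUMO2/3, and this module needs two SUMOs, one to transfer and one on the back of the E2, so it may run short. Ubiquitin could also compete for the same lysine.

Either way, we decide alike. If the ratio falls only with ordinary lysis, we adopt hot SDS. If it rises, we use the drug. If it holds steady or falls both ways, we leave the drug out.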